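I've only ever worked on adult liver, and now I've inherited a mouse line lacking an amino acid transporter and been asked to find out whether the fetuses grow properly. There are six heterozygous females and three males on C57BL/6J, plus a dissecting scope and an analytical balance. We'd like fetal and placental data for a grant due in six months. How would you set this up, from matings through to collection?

I'd expand first, since six females won't yield enough litters, then run heterozygous intercrosses alongside wild-type matings. If the transporter acts in the mother or placenta, whole litters could grow poorly, which littermate comparisons would miss.

1. Breed trios now, aiming for 20 heterozygous daughters, adding B6J females if needed. Genotype pups to see whether nulls survive, and keep wild-type siblings as control breeders.
2. Around month three, pair daughters aged eight weeks or more overnight. Noon on plug day is E0.5, and gaining 2 g by E10.5 suggests pregnancy.
3. Collect eight to ten litters per cross at E18.5, always at the same hour. Add E15.5 if numbers allow, or go earlier if nulls die.
4. Dissect in cold PBS, recording position and resorptions. Trim membranes and cord, blot, and weigh fetus and placenta, decapitating fetuses promptly.
5. Keep tails for genotype and sex. Halve placentas for fixing and freezing.

Compare nulls with littermates, and the two wild-type groups with each other. Analyze with litter as a random effect, and practice on spare pregnancies while the colony grows.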